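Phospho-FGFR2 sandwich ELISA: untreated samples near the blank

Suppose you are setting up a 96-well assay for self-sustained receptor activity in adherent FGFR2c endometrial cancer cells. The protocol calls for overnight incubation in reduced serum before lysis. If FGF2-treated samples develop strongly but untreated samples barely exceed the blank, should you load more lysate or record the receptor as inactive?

Examine the culture step first. Starving these cells can bring down their FGF2 and their baseline phosphorylation before any lysate reaches the plate. The strong control shows only that the assay works and the receptor can respond. The effect is documented in one endometrial line in two-dimensional culture, but labs' findings diverge, and drug-resistant lung cancer cells can sustain FGF2–FGFR1 signaling without serum. Test your own cultures.

1. Assign half the wells to continuous 10% serum and half to 16 hours in 0.5%.
2. Within each half, apply 0 or 10 ng/mL FGF2 with vehicle or 300 nM infigratinib for 30 minutes. Supply 5 µg/mL heparin sulphate to all four groups.
3. Load equal protein and treat any absorbance remaining with inhibitor as background.
4. Immunostain unstimulated sister wells from both halves for FGF2.

Recovering a signal does not establish where its ligand comes from. Report none detected only when both media are negative and added FGF2 works. Retain reduced serum if ligand and baseline both hold up. If the baseline drops, rewrite the protocol for 10% serum.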